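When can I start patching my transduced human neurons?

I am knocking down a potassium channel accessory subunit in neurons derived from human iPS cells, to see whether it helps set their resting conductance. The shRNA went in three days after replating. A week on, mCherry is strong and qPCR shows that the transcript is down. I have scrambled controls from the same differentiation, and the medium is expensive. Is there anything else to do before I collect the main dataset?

Find the age at which your control neurons stop changing electrically, and collect the main dataset there. Fluorescence and qPCR show that the construct is active, but the current it affects may still be developing.

Run a pilot with scrambled and knockdown cells at several ages. Look for strong repetitive firing in controls, without sodium channel blockers, and for resting potential and input resistance that have levelled off. Then fix a window, budget enough medium to reach it, and interleave both groups. Take conductance as ΔI/ΔV from small steps near rest, and log capacitance, resting potential and threshold current.

The reason for caution comes from cultured mouse cerebellar granule neurons. They are still changing at 8–10 days in vitro, and DPP6 knockdown alters conductance much more once they settle, so days 14–18 suit them. This is a qualitative observation from one laboratory, and you should not borrow the dates, because human neurons often need many weeks.

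Your matched controls will handle drift. However, if the effect has not developed yet, comparing against them can make a useful shRNA look inactive.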